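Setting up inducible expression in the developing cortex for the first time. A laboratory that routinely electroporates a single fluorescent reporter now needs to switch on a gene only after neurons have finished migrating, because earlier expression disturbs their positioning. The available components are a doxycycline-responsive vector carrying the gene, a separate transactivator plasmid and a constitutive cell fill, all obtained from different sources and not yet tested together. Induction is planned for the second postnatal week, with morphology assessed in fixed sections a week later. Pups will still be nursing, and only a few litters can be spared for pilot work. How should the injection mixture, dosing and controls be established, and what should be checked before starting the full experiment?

Test the three plasmids together in cultured cells, then use two pilot litters to establish whether the gene stays off during migration and turns on in nursing pups. Leak is the main risk, because electroporated cells carry many copies of the responsive vector.

First sequence the plasmids and confirm that the transactivator is rtTA (Tet-On), since tTA responds in the opposite direction. It needs a promoter that stays active in neurons, such as CAG rather than CMV, and is best paired with TRE3G or TRE-Tight. Transfect HEK293T cells in tetracycline-free serum and compare expression with and without 1 µg/ml doxycycline after 24 to 48 hours. This also validates your antibody or tag.

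Compare plasmid lengths too, and run each uncut on a gel to check supercoiling. Small, supercoiled DNA seems to travel farther into the tissue, so a small fill can label deeper, earlier-born neurons that lack the larger plasmids, even at equal molarity. Match sizes where practical, and compare morphology at similar depths across groups.

A reasonable starting mixture is 0.5 µg/µl responsive vector, 0.5 to 1 µg/µl transactivator and 0.5 µg/µl fill, all endotoxin-free, with Fast Green. From about P7, give the dam 2 mg/ml doxycycline in 2 to 5% sucrose, protected from light and replaced every two to three days. Delivery through milk is variable, so if induction is weak, dose pups directly at roughly 25 mg/kg daily under your approved protocol. Continue until collection and monitor weights.

Dosing the dam exposes every pup, so leave one litter untreated. Collect two or three pups just before induction to check leak and laminar position against your usual reporter-only brains. Sample treated pups at 48 hours, then both litters at one week. Stain for the gene product, since native fluorescence can miss low expression.

Proceed if uninduced neurons sit normally, most filled cells (including the deeper ones) express after dosing, and the fill resolves fine dendrites. If there is leak, reduce the responsive vector two- to fourfold. Persistent leak would justify trying a tamoxifen-inducible ERT2-Cre-ERT2 system with a floxed stop construct. In the full experiment, include uninduced animals and a doxycycline-treated empty-vector group, with several litters per condition. Avoid previously dosed dams, because residual doxycycline can cause early induction.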